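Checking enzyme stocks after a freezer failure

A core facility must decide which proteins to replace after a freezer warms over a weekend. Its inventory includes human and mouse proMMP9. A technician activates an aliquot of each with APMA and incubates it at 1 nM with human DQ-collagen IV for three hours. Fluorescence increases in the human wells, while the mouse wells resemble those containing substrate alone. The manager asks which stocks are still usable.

Fluorescence in this assay appears when cleavage separates closely packed dyes that quench one another. A signal therefore requires both an active enzyme and a substrate it can cut. Healthy mouse MMP9 reportedly produces no detectable digestion of human collagen IV at 1 nM, although human MMP9 does. The same traces could thus have appeared before the freezer failed.

Retest on porcine DQ-gelatin before discarding anything. Read 25 µg/ml substrate for 30 minutes, using dilutions around 1 nM mouse or 0.25 nM human enzyme. Within the range where initial rate is proportional to concentration, calculate (sample slope − blank slope) / enzyme concentration. To estimate storage losses, compare each stock with a properly stored reference of the same enzyme.

Mouse enzyme that cleaves gelatin is active, and the rising human trace already shows that the collagen lot works. Failure on gelatin as well points to poor activation or damaged protein.

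The collagen limitation is thinly supported and its mechanism is unknown. Confirm it with the mouse reference, and do not assume that it holds at higher enzyme concentrations.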